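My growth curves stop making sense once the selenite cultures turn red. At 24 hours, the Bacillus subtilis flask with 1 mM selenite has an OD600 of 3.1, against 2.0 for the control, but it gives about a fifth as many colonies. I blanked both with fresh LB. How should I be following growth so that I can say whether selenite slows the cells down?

Follow growth by viable counts. Red elemental selenium absorbs and scatters at 600 nm, inflating your OD, and an LB blank cannot correct for that. Your colony counts suggest inhibition, but one late sample cannot separate slower growth from a longer lag or later death.

1. Inoculate three independent cultures per condition at OD600 0.02 from exponential precultures, and include sterile LB with selenite to check for abiotic reddening.
2. Sample hourly for eight hours, every 30 minutes during rapid growth, and again at 24 hours. Trust OD only before any color develops.
3. Vortex, make tenfold dilutions and spot 10 µL in triplicate on well-dried, selenite-free LB agar. Incubating overnight at 30 °C helps keep colonies countable.
4. Check the cells by phase contrast, because a chain gives only one colony and selenite may change chain length. If you see spores, count them by plating after 20 minutes at 80 °C.
5. Plot the natural log of CFU/mL against time, fit the exponential portion for each flask, and compare growth rate, lag and peak count.

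A shallower slope means slower growth, while a normal rise followed by a fall means loss of viability. If chaining differs much between conditions, use a Bradford assay on washed, lysed cells as a biomass check, spinning out the selenium first. Blanking with spent medium won't rescue the OD, because much of the selenium pellets with the cells.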